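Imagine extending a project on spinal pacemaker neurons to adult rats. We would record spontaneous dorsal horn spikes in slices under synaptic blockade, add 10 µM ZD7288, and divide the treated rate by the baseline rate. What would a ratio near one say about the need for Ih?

Firing reflects whatever current remains, and that depends on how far block has progressed. A ratio near one therefore implies independence only after Ih has virtually disappeared. In the superficial dorsal horn of 500 µm adult mouse slices at 22 °C, that can take well over an hour.

Rat timing may differ, so start with 90 minutes and check it. Step from −62 to −132 mV for 1.5 seconds every five minutes, tracking steady-state minus instantaneous current. Take the firing ratio when this is nearly abolished in drug but stable in vehicle.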